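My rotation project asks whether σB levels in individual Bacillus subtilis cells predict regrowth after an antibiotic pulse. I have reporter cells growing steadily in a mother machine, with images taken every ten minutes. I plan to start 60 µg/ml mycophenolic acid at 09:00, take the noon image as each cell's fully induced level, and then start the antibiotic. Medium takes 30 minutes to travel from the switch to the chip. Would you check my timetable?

Move the antibiotic to late afternoon. Energy stressors differ widely in speed: 40 µM CCCP produces a brief response with a half-rise near 20 minutes, but your treatment takes roughly 190 minutes and stays on. With arrival at 09:30, your noon image probably captures less than half the rise.

Switch at 16:30 so that antibiotic arrives at 17:00. For each lineage, average the 16:10–16:50 images and subtract its pretreatment fluorescence.

This plateau time is estimated from another setup. Verify it beforehand with a drug-only movie lasting ten hours or longer, and postpone the pulse if the mean is still rising.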